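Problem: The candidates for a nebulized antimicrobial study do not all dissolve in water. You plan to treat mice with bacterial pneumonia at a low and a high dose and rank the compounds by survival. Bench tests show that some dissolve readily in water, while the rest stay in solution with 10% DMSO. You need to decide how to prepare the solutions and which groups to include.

Remedy: Keep the water-soluble candidates in water. Giving everyone 10% DMSO cancels the solvent only if it acts equally in all groups, and a sham cannot show how it acts together with a drug. With soluble silver compounds, DMSO appears able to remove most or all of the high-dose survival benefit, so that the better dose looks like the worse one.

1. Prepare every dose of each soluble candidate in sterile water alone.
2. Dissolve the rest in DMSO, then dilute with water to the lowest shared percentage that holds their top doses in solution.
3. Give each vehicle its own infected sham, run alongside the treated groups. Add about 1 mM phosphate buffer if a drug-free vehicle needs ions to nebulize.
4. Add bridging arms, in which soluble candidates are also given in the DMSO vehicle. Cover each one at both doses if possible. When animals are scarce, keep the high dose, because a low-dose bridge can miss the problem.
5. Calculate benefit as treated survival minus survival of the matching sham. At each dose, report the interaction, which is benefit in DMSO minus benefit in water, with a confidence interval.
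6. Compare the shams, then test a dose-by-vehicle term in a survival model. Neither similar shams nor a nonsignificant result in small groups clears the solvent.
7. If the bridges differ from their water counterparts, rank compounds only within a vehicle. Report other comparisons as comparisons of formulations.
8. If survival drops as the dose rises in DMSO, check cytotoxicity in airway cells and consider a DMSO-free formulation, such as nanoparticles, before discarding the candidate.

The evidence for this interaction is narrow and its mechanism is unproven, so let your own bridging arms decide. Once they exclude a meaningful interaction, a common vehicle is reasonable.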